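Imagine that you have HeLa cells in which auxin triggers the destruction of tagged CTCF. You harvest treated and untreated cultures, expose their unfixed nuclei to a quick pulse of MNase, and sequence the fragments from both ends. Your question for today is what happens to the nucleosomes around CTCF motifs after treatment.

Remember that nearly nucleosome-sized DNA need not come from a nucleosome. Bound sites can leave 122–137 base pairs, so an ordinary window may count CTCF too. Track those pieces on their own, and map the neighbours with 162–188. Yes, you leave out 147! Laboratories disagree about the central particle, so inspect your own fragment lengths by position around the motif. Some may be fragile nucleosomes. Only after H3 ChIP at two digestion strengths, and CTCF ChIP with and without auxin, should you say what sat there or whether it left.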